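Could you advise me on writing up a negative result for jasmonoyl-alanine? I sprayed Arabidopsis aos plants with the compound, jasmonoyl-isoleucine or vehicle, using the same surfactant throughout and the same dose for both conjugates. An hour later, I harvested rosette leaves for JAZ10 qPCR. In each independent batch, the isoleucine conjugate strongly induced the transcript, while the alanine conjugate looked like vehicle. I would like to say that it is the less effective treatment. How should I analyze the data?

Go ahead with the ordinary expression comparison, and report the alanine conjugate as less effective under these conditions.

Negative results with sprayed conjugates become uninterpretable in fertility rescue, where even the active hormone jasmonoyl-isoleucine (JA-Ile) essentially fails, probably because it misses the anthers inside closed buds. You sampled leaves, and identically applied JA-Ile worked every time. Your assay can evidently detect an active conjugate, so it needs no new delivery route.

Average the technical replicates, then subtract the Ct of a stable reference gene from the JAZ10 Ct to obtain ΔCt for each biological sample. Compare ΔCt among treatments with batch as a blocking factor, including a direct contrast between the two conjugates. Subtract the mean vehicle ΔCt to obtain ΔΔCt. Provided amplification efficiencies are near 100%, report fold change as 2^(−ΔΔCt), with confidence intervals.

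State the dose, tissue and sampling time in your conclusion. As with any applied compound, a weaker response can reflect lower activity or lower uptake.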